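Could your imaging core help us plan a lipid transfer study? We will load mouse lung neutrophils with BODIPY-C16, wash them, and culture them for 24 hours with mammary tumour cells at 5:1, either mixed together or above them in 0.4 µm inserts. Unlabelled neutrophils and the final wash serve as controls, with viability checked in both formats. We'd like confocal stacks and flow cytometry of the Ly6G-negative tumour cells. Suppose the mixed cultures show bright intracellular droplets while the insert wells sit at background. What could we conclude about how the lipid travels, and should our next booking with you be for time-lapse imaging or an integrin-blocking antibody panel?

Once inside a neutrophil, BODIPY-C16 can be stored in neutral lipid or built into membranes. It can leave as fatty acid, in vesicles, across a cell contact, or within a dying cell's remains. Which of those routes does the insert actually leave open?

Nominally, it passes free fatty acid and small vesicles. But the label is hydrophobic, and it meets a large area of polymer on the way down. It can adsorb there, while larger or clumped vesicles are retained by 0.4 µm pores and smaller ones may stick. Whatever emerges is diluted before reaching the tumour cells, whereas mixed neutrophils release their material right beside them. Background signal under the insert is therefore compatible with transfer that needs no contact at all.

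Do the controls close that gap? The final wash addresses dye carryover, and unlabelled neutrophils address autofluorescence. Comparable viability would argue against the neutrophils simply failing in one format. None of these shows that released lipid can cross the insert.

At the receiving end, Ly6G gating and confocal stacks should exclude attached neutrophils as the source of the brightness. Engulfed remains are still a risk, since many neutrophils die within 24 hours and a swallowed cell escapes both surface staining and a viability count. You could conclude that neutrophil-derived label enters tumour cells in mixed culture, but not that contact is required.

An integrin panel would build on that unproven requirement, and blocking adhesion could reduce short-range vesicle delivery simply by keeping cells apart. Time-lapse could reveal engulfment or handover, but might miss small carriers entirely.

Before booking either, give tumour cells the 24-hour medium from loaded neutrophils at matched density, cleared of cells by a gentle spin in low-binding tubes and left unfiltered, with medium from unlabelled neutrophils alongside. If droplets light up, contact is unnecessary, and the next step is to fractionate that medium. If they stay dark, book time-lapse to look for contact, engulfment or very local release, leaving the integrin panel until you see sustained adhesion preceding transfer.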